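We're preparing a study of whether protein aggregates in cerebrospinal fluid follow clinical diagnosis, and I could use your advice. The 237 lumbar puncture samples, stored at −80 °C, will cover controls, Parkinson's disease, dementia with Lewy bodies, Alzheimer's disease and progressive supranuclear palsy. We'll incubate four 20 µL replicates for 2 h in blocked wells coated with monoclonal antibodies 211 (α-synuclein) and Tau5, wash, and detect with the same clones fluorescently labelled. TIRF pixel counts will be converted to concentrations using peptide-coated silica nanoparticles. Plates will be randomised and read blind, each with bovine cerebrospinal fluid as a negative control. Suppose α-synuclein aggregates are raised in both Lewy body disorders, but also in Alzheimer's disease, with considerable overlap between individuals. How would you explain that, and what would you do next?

Using clone 211 for both capture and detection means that a particle must expose at least two copies of its epitope. A captured monomer has its only site occupied, so the assay selectively counts multimers.

That matters when considering blood from the puncture, since red cells are rich in α-synuclein. Most of that protein is soluble and unaggregated, and would contribute little here. To produce your pattern, contamination would also have to favour three diagnoses over controls and progressive supranuclear palsy, which is unlikely with a shared procedure.

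I would read the Alzheimer's elevation as most likely reflecting α-synuclein co-pathology. Lewy pathology accompanies roughly a third to a half of Alzheimer's cases, and clinical separation from dementia with Lewy bodies is imperfect. Mixed pathology and differing disease stages would explain the overlap, so this marker alone would classify individuals poorly.

Next, combine the α-synuclein and Tau results in an age-adjusted model and validate it in an independent cohort. Also test whether the high Alzheimer's samples are positive by α-synuclein seed amplification, or come from patients with Lewy body features.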